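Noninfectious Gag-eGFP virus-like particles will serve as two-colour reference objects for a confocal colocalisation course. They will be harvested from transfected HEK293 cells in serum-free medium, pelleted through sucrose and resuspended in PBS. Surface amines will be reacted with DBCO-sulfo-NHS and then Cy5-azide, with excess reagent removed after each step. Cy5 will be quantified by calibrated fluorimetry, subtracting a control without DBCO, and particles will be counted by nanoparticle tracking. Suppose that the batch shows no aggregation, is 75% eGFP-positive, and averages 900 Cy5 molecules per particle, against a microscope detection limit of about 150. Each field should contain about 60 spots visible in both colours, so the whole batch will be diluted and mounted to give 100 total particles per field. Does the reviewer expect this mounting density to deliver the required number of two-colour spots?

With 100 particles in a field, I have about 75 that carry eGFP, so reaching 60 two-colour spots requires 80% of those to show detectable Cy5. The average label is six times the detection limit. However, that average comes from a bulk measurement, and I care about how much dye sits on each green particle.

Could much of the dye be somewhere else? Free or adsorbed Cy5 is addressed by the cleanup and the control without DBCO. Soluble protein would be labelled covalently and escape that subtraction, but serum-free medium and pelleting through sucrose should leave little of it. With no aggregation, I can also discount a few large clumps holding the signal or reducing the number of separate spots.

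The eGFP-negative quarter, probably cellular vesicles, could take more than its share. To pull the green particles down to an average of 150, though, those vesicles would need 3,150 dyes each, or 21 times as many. Such a bias sounds extreme for membranes from the same cells, and I would not predict it from the chemistry. It has nevertheless been found experimentally that the vesicles can carry almost the entire signal, with only around 5% of Gag particles visibly labelled. That knowledge comes from a narrow range of preparations and its cause is unproven, but my cells, purification and reagents are of the same kind. My bulk reading offers no reassurance, because it would be 900 whether every particle held 900 dyes or a quarter held 3,600.

I should therefore plan for something like four two-colour spots among my 75 green ones. Reaching 60 would then take about 1,600 particles per field, where chance overlaps would undermine a lesson in colocalisation.

I do not expect this density to meet the target, and I would keep the batch in suspension while I make one test slide and count green-only, Cy5-only and double-positive spots. Roughly 25 bright Cy5-only spots per field, with few doubles, would point to the vesicles. In that event I would make the reference particles with two fluorescent Gag fusions instead.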